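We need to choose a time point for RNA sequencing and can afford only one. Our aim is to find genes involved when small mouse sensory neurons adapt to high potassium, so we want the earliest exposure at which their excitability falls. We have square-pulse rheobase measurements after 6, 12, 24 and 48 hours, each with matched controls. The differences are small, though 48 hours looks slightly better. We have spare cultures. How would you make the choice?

Repeat the time course with current ramps as well as steps in every cell before committing any RNA. Step rheobase can stay flat in adapted neurons, probably because a fast onset triggers a spike ahead of sodium channel inactivation. Your present ranking could be noise, and you might sequence long after the relevant genes have responded.

Patch within an hour of washout and hold at −60 mV. Increase the peak of a 1 s ramp by 10 pA at a time until the neuron fires dependably, with a limit of 1 nA. Next, find step rheobase and count spikes during 1 s pulses at that current and at double, triple and quadruple it.

For each exposure, compare ramp rheobase and the share of ramp responders against its controls. Enter cells that fire only to steps as censored at the limit, since omitting them could make your strongest time point look weak.

Choose the earliest exposure with a clear ramp deficit, ideally accompanied by more single spiking. The onset is not well established, so confirm your choice in an independent culture before sequencing.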